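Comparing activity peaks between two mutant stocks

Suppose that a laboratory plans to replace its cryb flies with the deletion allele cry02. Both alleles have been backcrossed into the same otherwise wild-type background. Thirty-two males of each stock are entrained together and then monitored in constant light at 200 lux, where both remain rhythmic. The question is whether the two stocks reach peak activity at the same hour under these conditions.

A single light level can mislead when flies lack both CRY and PDF signaling, because brightness can then turn an apparent delay into an advance. Both stocks here retain PDF and its receptor, and the phase of such cry mutants barely moves with intensity. The ordinary comparison is therefore appropriate.

Fit a cosine to each fly's activity on the same early day, calculate each stock's circular mean peak time, and bootstrap flies for a confidence interval on the difference. Report that difference together with the periods and the 200 lux setting.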